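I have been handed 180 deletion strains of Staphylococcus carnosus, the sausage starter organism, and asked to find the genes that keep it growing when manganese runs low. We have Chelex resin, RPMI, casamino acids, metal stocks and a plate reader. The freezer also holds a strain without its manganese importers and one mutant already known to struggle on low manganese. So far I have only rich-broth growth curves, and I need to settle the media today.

The standard move would be to strip the medium and restore everything except manganese, but that could cost me real hits. As little as 1 µM iron can rescue a mutant that copes badly with manganese scarcity, perhaps because many enzymes accept either metal. The evidence is narrow and that explanation is untested, so my plates must show whether it happens here.

1. I will Chelex-treat RPMI containing 1% casamino acids and add only 1 mM MgCl₂ and 100 µM CaCl₂. Manganese, iron and zinc all stay out, which is the decision that matters most.
2. I will preculture overnight in this base and dilute 1:100 into the assay.
3. Each strain gets five conditions: base alone, 1 µM manganese, 1 µM iron, 1 µM zinc, and all three together. If plates run short, I can screen with and without manganese and give hits the full panel.
4. Before the screen, I will pilot wild type and the sensitive mutant, since wild type alone cannot reveal masking. If wild type barely grows, I will titrate in the smallest workable supplement and confirm that the mutant's defect survives.
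5. For each condition, I will calculate R = mutant growth / wild-type growth from blank-corrected optical density before the plateau. Candidates have R below one in the base and nearer one with manganese. Those that iron also rescues stay on my list.
6. My base lacks several metals, so specificity needs its own test. I will delete each candidate in the importer-deficient strain and ask whether the defect worsens, comparing against that parent. Alternatively, calprotectin should produce the defect while a variant unable to bind manganese should not.
7. I will measure cellular manganese and a starvation reporter. Unchanged content with a stronger signal would suggest increased demand.
8. Finally, I will retest with other carbon sources and oxidative stress, because defects can shrink, vanish or even reverse when conditions change.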